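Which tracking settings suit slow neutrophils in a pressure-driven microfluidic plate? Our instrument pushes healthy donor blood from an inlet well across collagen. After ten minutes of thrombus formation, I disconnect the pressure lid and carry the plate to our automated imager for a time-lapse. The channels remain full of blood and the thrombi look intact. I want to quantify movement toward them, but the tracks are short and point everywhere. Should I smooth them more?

Smoothing will not help, because disconnecting the lid stops the flow. In stationary blood, healthy neutrophils lose speed and their upstream preference, even beside intact thrombi. The likely reason, still unproven, is that they follow attractant plumes carried downstream from growing thrombi.

Use a microscope that accepts the plate with its pressure lid attached. Label the blood directly, set the pressure for a wall shear rate of 100 s⁻¹, and fill the inlet for over thirty minutes of running. Record from minute ten to minute thirty without interruption, re-outlining the growing thrombi. Keep a separate stopped run as your negative control.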